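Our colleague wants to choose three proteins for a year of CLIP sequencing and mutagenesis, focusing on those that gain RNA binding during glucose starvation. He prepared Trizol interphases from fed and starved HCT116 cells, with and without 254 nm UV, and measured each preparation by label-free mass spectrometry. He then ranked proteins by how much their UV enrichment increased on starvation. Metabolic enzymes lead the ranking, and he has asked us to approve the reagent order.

Every enrichment value here has a denominator from a different extraction tube. Free protein reaches the interphase more readily when crosslinked complexes are present, so those denominators understate background. If starvation changes the quantity of complexes, it may change that carryover too. The leading enzymes could therefore rank highly, and reproducibly, without binding RNA. The order should wait for a pooled experiment and a gel shift.

First, for each nutritional condition, he should irradiate one of two SILAC-labeled populations and mix them equally before extraction. This is the essential repair, because both labels then experience the same carryover.

Second, he should recover complexes selectively. He should emulsify the guanidinium-phenol suspension with chloroform, add lithium chloride in isopropanol, and perform at least five rounds of gentle inversion and one-minute rest. Vortexing, pelleting, and a 95% methanol rinse follow. After depleting DNA, he should repeat the precipitation, tuning it to preserve RNA with little RNase-insensitive protein.

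Third, irradiated (CL) and unirradiated (nCL) intensities give the bound-to-free ratio, S/N = (CL − nCL)/(2 × nCL), and the bound share, (CL − nCL)/(CL + nCL). These describe recovered material and say nothing about cellular occupancy. Summed bound intensity divided by total intensity gives purity, which can approach 90%.

Fourth, he should rank by abundance and S/N against known binders, since trace proteins can be significant too. Values below 1 are suspect, and comparing fed with starved cells requires S/N above 3, meaning more than sevenfold pooled enrichment.

Finally, he should immunoblot equal RNase-treated and untreated aliquots reserved before proteolysis. Binding appears as a gain at the normal mass, scored as (treated − untreated)/untreated. He needs unirradiated material, nucleolin and β-tubulin as positive and negative controls, and an RNA stain to verify digestion. Proteins showing no gain remain unproven and need independent in-cell evidence before receiving a year's work.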